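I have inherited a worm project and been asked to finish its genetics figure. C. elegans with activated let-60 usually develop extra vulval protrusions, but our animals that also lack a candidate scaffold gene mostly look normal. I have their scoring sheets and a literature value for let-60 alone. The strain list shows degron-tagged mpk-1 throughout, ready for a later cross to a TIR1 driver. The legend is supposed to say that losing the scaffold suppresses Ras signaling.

MPK-1 acts downstream of Ras, so I need to count that tag as a third mutation. My instinct is to dismiss it because TIR1 has not been crossed in. But the tag by itself might leave only about a tenth of the protein. That could suffice for one normal vulva while preventing extra ones. Having it everywhere does not help me, because the Ras mutant may feel a loss that wild type tolerates.

I know that magnitude only from a yeast protein, so I will blot synchronized tagged and untagged larvae with an antibody recognizing total MPK-1.

The decisive animals are tagged let-60 with the scaffold intact and the double mutant with native mpk-1. I will build those first, then fill in all four genotypes in both backgrounds. Using independent populations, I will subtract the normal-vulva fraction of let-60 from that of the double within each background.

If untagged doubles are rescued, the scaffold gets credit. If tagged let-60 already looks normal, the tag suppresses. If both changes are needed, my legend will say so.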